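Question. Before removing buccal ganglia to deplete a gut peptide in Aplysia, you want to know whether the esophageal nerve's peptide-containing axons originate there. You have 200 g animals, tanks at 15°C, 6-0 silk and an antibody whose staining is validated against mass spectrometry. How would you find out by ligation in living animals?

Model answer. Antibody specificity is the obvious concern, but it has been independently checked. The open decision is when to take a single, irreversible look at a developing change. Any deadline taken from something quick makes a slower response seem absent. Stimulated horse neutrophils, for example, look weak if recording stops on the schedule used for other mammals, because their light output is still climbing.

Here, fast axonal transport suggests fixing after a day. Staining is then unchanged, and at two days it is inconsistent, so a workable test would seem uninformative.

Tie one esophageal nerve tightly, leave its partner intact, and fix both at 72 hours. Compare each segment with the intact nerve, looking for loss on the side disconnected from the cell bodies, since buildup may not appear. Fading on the gut side would implicate central neurons, while fading on the ganglion side indicates mostly peripheral ones.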